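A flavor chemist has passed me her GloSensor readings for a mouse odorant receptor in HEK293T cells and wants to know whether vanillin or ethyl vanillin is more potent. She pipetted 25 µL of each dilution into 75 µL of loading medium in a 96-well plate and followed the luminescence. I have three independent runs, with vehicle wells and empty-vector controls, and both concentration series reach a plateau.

Is there any reason to distrust these peaks? When cells are left under very little medium to let vapor in faster, the response can shrink considerably, and unequal depths can pass for biological differences. Her odorants went in as liquid, however, and every well ended up at 100 µL, so no cells sat under a thin film. The ordinary analysis applies. I will subtract the vehicle signal, check the empty-vector wells, fit peak response against log final concentration, and compare the EC50 values across runs. The lower EC50 marks the more potent compound.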